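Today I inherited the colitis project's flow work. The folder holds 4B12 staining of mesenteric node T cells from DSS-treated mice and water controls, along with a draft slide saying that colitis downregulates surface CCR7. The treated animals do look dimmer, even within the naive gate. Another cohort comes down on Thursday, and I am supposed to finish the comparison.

I must strip bound chemokine from half of every sample before staining. Colitic nodes may hold more CCL19, which can conceal CCR7 from 4B12, so a straight repeat could reproduce an artifact. I'll use ice-cold 0.2 M acetic acid/0.5 M NaCl, neutralize immediately with cold buffered medium, wash twice, and stain beside the mock-washed halves. If colitic cells climb to the stripped controls' level, my slide will say "consistent with occupancy." The evidence is thin and inconsistent, so tomorrow I'll load spare cells with CCL19 on ice, check for dimming, and find the gentlest effective wash within 15–60 seconds.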